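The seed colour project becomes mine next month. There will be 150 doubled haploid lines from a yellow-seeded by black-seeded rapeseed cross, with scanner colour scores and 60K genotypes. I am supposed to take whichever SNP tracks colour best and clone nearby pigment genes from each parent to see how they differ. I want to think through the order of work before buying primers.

I can't clone a gene that a parent doesn't have. A tidy 1:1 SNP can be assigned to a C segment that has been swapped for an extra A copy. That happens at one C05 locus; how widely is unsettled.

My first job, then, is the raw export. Do adjacent markers go blank in one parent and about half the lines? If so, I'll code the whole stretch as present or absent, despite any clean calls inside, and compare colour scores.

A reasonable follow-up starts with Sanger sequencing both parents inside the stretch, away from clean probes, with primers for both subgenomes. I need several diagnostic double peaks in the intact parent, or I redesign. One subgenome in the other supports loss, while double peaks settle nothing.

Then I'll map tenfold long reads from that parent onto the intact parent's assembly, without secondary alignments. Relative to chromosome averages, replacement means about zero on C and two on A. Subgenome-specific 15-mers will locate both junctions for PCR and sequencing.

Cloning primers can wait. If the segment is replaced, I'll pursue lost and duplicated pigment genes alike.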